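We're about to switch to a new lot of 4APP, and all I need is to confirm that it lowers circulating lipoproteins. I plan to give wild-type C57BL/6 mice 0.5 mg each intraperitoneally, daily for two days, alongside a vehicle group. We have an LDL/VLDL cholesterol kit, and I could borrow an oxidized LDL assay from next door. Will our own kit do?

Yes, LDL/VLDL cholesterol against vehicle is the right check.

That reading becomes misleading when someone uses it to claim that oxidized LDL has been depleted. LDL isolated from 4APP-treated mice of this strain has nearly double the oxidation per unit of protein, so the oxidized total seems to hold roughly level even as cholesterol halves. You are asking only whether the lot lowers lipoproteins, which involves no claim about oxidation.

1. Assign age- and sex-matched mice to the new lot or vehicle, and dose them as planned.
2. Collect serum at the same interval after the last injection, with feeding conditions alike in both groups.
3. Measure LDL/VLDL cholesterol in a single run, keeping the readings within the kit's standard curve.
4. Divide the treated mean by the vehicle mean, and look at the spread among animals. Expect active drug to bring the value to around half.

There is no need to borrow the other assay. If you see the expected fall, record that the lot lowers lipoproteins and put it into service.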